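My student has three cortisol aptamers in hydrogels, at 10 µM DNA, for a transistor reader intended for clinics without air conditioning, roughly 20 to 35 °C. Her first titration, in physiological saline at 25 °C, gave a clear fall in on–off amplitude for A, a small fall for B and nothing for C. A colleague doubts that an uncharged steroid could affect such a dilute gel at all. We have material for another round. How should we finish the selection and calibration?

Spend that round testing all three at several controlled temperatures. Binding signals from these sensors can fade or reverse with temperature, apparently because the unbound aptamer's fold changes. If it already has its binding shape, cortisol binds almost silently. Your single run could therefore reject C unfairly and give A a calibration that points the wrong way on a hot day.

Your colleague's objection would follow from a Donnan potential estimate, but capacitance offers another route. It follows C ≈ εA/t, for permittivity ε, area A and layer thickness t, so refolding can give a signal with a neutral ligand even at your loading and salt level.

1. Cast at least three gels per candidate and nonspecific DNA controls, matching loading and buffer.
2. Control the gel temperature at 18, 21, 25, 30, 35 and 37 °C.
3. At each setting, repeat cortisol-free readings until the amplitude settles at ΔV₀.
4. Add cortisol in ascending steps, incubate for 15 minutes each, and switch the gate to measure ΔV.
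5. Calculate R = ΔV − ΔV₀ with that temperature's blank. Keep the sign, because absolute values hide reversals.
6. Where R clearly exceeds the controls, fit R = Rmax·c/(KD + c), using free cortisol concentration c. This KD is apparent, since anchoring can weaken binding.
7. Tabulate polarity by aptamer and temperature, adding points around nulls and reversals.
8. Choose a candidate with a strong response of constant sign from 20 to 35 °C. If none qualifies, thermostat the reader away from the null.

Check that transfer curve shifts agree with the amplitudes and that the capacitance change in non-faradaic impedance reverses when the signal does. At a null, calorimetry distinguishes silent binding from lost binding.

This picture rests on two cortisol aptamers on one platform, with thickness inferred, so let your own measurements establish the signs and temperatures.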